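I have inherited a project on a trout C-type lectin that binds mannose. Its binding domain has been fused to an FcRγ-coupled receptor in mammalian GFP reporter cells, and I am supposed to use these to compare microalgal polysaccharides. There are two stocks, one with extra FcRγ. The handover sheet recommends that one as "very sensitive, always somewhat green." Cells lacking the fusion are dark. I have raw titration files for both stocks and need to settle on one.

Why would they always be green? I could blame overexpression, but I have put a mannose-binding domain among cells covered in glycans and then amplified its output. Recognition of the culture itself is my first guess. That guess is borrowed from a single dectin-2 line, so this lectin needs its own test.

I need a sugar it ignores, and will use galactose if binding data confirm that. I'll start with 25 mM mannose, matched control sugar and normal medium. An hour's block would leave yesterday's GFP untouched, so I'll allow 48 hours before a 16-hour mock stimulation. If only mannose dims the cells, and it spares an unrelated receptor's response, I'll call this likely self-recognition. I still won't know whether cells or serum supply the ligand.

I also can't take "sensitive" to mean informative. Extra adaptor might brighten responses and lower EC50 while making doses harder to distinguish. For each stock I'll bin fluorescence and maximize H(dose) + H(GFP) − H(dose, GFP) over dose weights, using H = −Σp log₂p. I'll resample at several cell counts N and choose the stock with the larger intercept against 1/N.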